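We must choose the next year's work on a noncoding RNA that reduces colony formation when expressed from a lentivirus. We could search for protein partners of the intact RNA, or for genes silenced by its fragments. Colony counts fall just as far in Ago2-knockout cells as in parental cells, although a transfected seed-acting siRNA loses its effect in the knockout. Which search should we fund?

Most people would cross off RNA interference (RNAi) and fund the protein search. To see why that is premature, consider what produces the counts.

Seed repression needs a guide loaded into an Argonaute, but no slicing. Write the loaded amount as L = L1 + L2 + L3 + L4, with one term per Argonaute. In the knockout, the remainder is R = L1 + L3 + L4, and a phenotype survives if R is sufficient.

The siRNA's failure suggests that R is too small for a transfected guide. Your decision depends on R for an expressed guide, which may be larger, perhaps because sustained production favors loading. That explanation is unproven, but expressed shRNAs can stay active where siRNAs fail. The control must therefore share the transcript's delivery.

1. Express at least two known seed-acting shRNAs and a scrambled control with comparable vectors, selection and timing. Verify expression. Within each genotype, calculate effect = 1 − (construct colonies / negative-control colonies).
2. Read the shRNAs first. If their effects vanish while the transcript's remains, you have evidence against RNAi and reason to favor the protein search. If they persist, you know only that Ago2 is dispensable, which favors neither project.
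3. In that case, shrink R by also deleting Ago1 and Ago3. Repeat the controls and measure Ago4, which can rise. Drosha or Dicer deletion cannot guarantee zero either, because fragments can load without them.
4. Repeat in another line, where R may differ.
5. Examine L by pulling down all four Argonautes with T6B peptide and sequencing bound RNAs, alongside empty vector. Divide transcript-derived reads of 18–25 nucleotides by all reads, extract seeds at positions 2–7, and test abundant species as siRNAs. If seed-toxicity scores exist, compare enriched and depleted endogenous RNAs for correlative support.

Laboratories disagree about this delivery effect, so check it in your line before committing the money.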